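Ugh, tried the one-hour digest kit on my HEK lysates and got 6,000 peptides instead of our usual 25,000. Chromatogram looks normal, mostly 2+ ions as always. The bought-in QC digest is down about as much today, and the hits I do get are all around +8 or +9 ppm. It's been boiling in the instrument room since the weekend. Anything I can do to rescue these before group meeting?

Yes, you can probably rescue these without reinjecting. The hot room has most likely shifted the mass calibration. If your precursor tolerance is 10 ppm, the hits at +8 or +9 are just the edge of a distribution that now sits mostly outside the window. The bought-in QC dropping too points away from the kit.

Search the QC and one HEK file again at 30 ppm precursor tolerance, or 50 if the errors still pile up at the edge. If the MS/MS is high resolution, widen that to about 40 ppm too, and keep the FDR at 1%. You should see most identifications return, with errors clustered somewhere beyond +10 ppm. Then recalibrate and search everything at normal tolerances, using mass calibration in FragPipe, Spectrum Files RC in Proteome Discoverer or MaxQuant's first search, with the initial window wide enough to catch the offset. Plot error against retention time for each file, since it may have moved with the temperature. Redo any quantification from the corrected masses, because narrow extraction windows will miss the peaks too.

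Before anyone runs more samples, get the cooling sorted, let the instrument settle for a few hours, recalibrate and check that the QC is back within about 3 ppm. If the room has to stay hot, calibrate daily and turn on internal calibration or a lock mass, such as background polysiloxane at m/z 445.1200. Warn whoever else has run since the weekend, and move your leftover digests to the freezer.

If the wider search doesn't restore the QC, compare its intensity and injection times with last week's, run the full calibration checks, and reinject once it passes. Only if the QC recovers and the HEK stays low would I look at the kit, starting with missed cleavages against your usual prep.

For group meeting, show the mass error histograms and peptide counts before and after correction, with the QC alongside.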